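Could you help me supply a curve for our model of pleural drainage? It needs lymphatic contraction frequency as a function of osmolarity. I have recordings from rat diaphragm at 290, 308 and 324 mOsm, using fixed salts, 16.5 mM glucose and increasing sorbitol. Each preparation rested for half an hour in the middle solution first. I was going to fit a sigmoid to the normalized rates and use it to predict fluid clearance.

Collect new recordings before fitting. Sorbitol alone can roughly halve frequency at 33 mM, so your curve mixes its dose response with osmolarity and is probably too steep. Normalizing cannot separate them.

First confirm that your glucose levels do not slow contractions relative to about 5 mM. Then add 1, 16.5 or 33 mM mannitol to your 16.5 mM glucose base, checking the three osmolarities with an osmometer.

Next, at 37°C and constant osmolarity, follow 5 minutes in glucose-only solution with 20 in the middle mannitol solution. See how long those vessels track others left in glucose alone. Expect about 20 usable minutes, which your half-hour rest would exhaust, so move that rest into non-suppressive glucose-only solution.

For each specimen, record a 5-minute mannitol baseline and one challenge lasting up to 15 minutes. Compare every minute with baseline and time-matched mannitol controls.

Give the model separate early and late responses. At 290 mOsm, vessels accelerate and then drop below baseline, so a single sigmoid would misrepresent sustained drainage.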